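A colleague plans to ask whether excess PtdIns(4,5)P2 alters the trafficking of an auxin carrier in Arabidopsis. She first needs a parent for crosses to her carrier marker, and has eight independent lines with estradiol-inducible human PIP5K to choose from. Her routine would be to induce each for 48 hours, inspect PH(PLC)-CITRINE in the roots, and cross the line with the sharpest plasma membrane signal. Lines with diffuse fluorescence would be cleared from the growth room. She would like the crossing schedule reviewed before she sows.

Choose the parent by radiolabeling its lipids before making any cross. From each of the eight lines, take induced and mock sets, each comprising three replicates of three six-day-old seedlings. Feed every sample 10 µCi of ³²P-orthophosphate for roughly 20 hours, extract, run thin-layer chromatography, and measure PtdInsP and PtdInsP2 with a phosphorimager.

The proposed screen could cost her the very parent she needs. Inducing this kinase in Arabidopsis moves the seedling's lipid balance heavily toward PtdInsP2, yet PH(PLC) stays diffuse in the roots. She might clear out all eight lines, or spend months crossing one picked for an irrelevant difference in fluorescence.

For a supporting picture, she can image the substrate with PH(FAPP1)-CITRINE, which disappears from the root plasma membrane on induction. That indicates a working kinase, but its value for ordering lines by strength is unproven.

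The schedule is approved with labeling added at the start. She should hold all eight stocks until then and cross the one with the strongest induced lipid shift.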